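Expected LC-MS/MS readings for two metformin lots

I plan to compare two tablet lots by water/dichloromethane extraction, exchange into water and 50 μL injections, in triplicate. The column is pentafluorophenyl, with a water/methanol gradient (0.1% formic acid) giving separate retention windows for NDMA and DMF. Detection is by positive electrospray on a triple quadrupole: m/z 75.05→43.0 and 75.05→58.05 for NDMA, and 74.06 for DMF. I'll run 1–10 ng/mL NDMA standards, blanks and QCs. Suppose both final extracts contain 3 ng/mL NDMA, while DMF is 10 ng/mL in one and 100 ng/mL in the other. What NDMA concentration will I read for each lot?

You should read about 3 ng/mL NDMA in both extracts, within normal replicate scatter.

DMF is worth a moment's thought because its natural carbon-13 and nitrogen-15 forms appear near m/z 75.06, which a triple quadrupole cannot distinguish from protonated NDMA. They amount to roughly 4% of the DMF, equivalent to about 0.4 and 4 ng/mL in your two extracts. If the compounds coeluted, that could inflate the second reading, depending on how much of it fragmented into the monitored channels.

Your gradient, however, puts them in separate retention windows. Any DMF isotope signal will appear at the DMF retention time and stay outside the integrated NDMA peak, and these concentrations are far too low to overload the column and smear one into the other. The m/z 74.06 trace will show where DMF elutes and should be roughly ten times larger for the second lot.

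The NDMA peaks should match each other and fall comfortably within your 1–10 ng/mL calibration range.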